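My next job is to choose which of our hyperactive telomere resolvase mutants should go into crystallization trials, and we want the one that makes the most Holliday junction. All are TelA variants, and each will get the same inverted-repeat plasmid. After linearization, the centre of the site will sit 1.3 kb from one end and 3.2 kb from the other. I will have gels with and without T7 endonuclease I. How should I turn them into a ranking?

The usual score would be the sum of the two-arm bands at 2.6, 4.5 and 6.4 kb, but that could put my best mutant last. These junctions can be cut mainly into single arms, here 1.3 and 3.2 kb, which that score ignores. Unreacted substrate also runs at 4.5 kb.

Instead, I will measure the fraction of each lane's DNA in slow species before nuclease treatment, and use the digest to establish which species count. That means purifying each one, treating it with 3 units at 30 °C for 2 to 10 minutes, and checking all five positions on native agarose.

Each species needs a no-nuclease lane, and the gel needs unreacted linear substrate plus nuclease. Each mutant also needs checking for ordinary telomere resolution, another source of 1.3 and 3.2 kb pieces. Arm-length bands in a control must be explained before I score that mutant.

With clean controls, I will count every slow species that the nuclease removes while leaving linear DNA intact, whichever fragments result, and send forward the mutant with the largest fraction.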